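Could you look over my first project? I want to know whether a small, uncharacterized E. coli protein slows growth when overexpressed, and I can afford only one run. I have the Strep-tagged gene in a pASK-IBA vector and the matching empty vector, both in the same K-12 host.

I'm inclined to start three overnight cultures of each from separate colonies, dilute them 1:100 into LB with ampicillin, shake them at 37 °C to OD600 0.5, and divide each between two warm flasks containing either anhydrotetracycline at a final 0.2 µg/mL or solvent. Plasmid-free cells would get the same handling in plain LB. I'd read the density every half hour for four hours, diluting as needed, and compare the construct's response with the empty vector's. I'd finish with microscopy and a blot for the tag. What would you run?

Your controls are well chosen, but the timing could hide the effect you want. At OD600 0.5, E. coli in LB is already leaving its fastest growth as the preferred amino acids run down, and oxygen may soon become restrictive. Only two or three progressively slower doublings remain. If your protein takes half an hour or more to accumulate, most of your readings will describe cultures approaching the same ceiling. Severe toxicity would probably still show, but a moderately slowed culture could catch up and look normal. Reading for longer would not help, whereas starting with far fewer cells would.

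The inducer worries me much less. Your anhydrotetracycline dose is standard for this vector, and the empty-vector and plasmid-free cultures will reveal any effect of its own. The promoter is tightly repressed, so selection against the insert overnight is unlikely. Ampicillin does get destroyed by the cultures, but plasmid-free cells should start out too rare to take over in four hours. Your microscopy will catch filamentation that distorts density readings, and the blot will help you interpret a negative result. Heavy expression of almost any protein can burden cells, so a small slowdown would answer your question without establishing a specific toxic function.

That leaves a choice between a longer window and familiar conditions. Does your design actually depend on the late densities, where a slowed culture could catch up? It does not, because you read matched halves of each culture every half hour. An appreciable slowdown should open a gap during the remaining two or three doublings, even if the curves meet later. You are also inducing at the customary density and dose for this vector. Starting with far fewer cells would add doublings, but you have no spare run in which to learn whether the controls tolerate induction under those conditions.

Go ahead as you proposed, splitting at OD600 0.5 and finishing with the microscopy and blot. Fix an early comparison time beforehand, such as two hours, and ask whether induction costs the construct more doublings than it costs the empty vector across your three colonies. Confirm from the same readings that the empty vector's two curves stay together. If nothing differs, report that a subtle or delayed effect remains possible.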